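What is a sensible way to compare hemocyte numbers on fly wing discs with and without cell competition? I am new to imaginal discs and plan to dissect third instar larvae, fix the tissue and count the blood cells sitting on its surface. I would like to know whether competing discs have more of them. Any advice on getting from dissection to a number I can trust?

Pay most attention to the washes. Unwashed counts vary widely. Three or four gentle 10-minute washes remove most hemocytes from wildtype discs and leave more on competing discs, probably because those cells grip harder. Keep washing and competing discs lose theirs too. Results vary between labs, so fix both groups together and count with a fluorescent reporter after zero, four and ten gentle washes, plus four vigorous ones. A competing-to-control ratio that climbs with gentle washing supports unequal retention, which differs from recruitment in life. Confirm it on fresh discs, then keep one protocol and report washed and unwashed counts together.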